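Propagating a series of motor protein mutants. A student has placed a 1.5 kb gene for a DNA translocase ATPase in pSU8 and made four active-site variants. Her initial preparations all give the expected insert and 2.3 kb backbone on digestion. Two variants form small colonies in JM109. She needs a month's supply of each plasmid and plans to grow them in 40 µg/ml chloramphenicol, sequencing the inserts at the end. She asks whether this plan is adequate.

Firm selection can favour a change that insert sequencing cannot detect. Common E. coli hosts, including JM109, may carry IS10 without listing it in their genotypes. When a pSU8 construct burdens its host, chloramphenicol at 25 to 40 µg/ml can select plasmids with IS10 between the cat promoter and coding sequence. The element's outward-facing promoters probably help struggling cells resist the drug, although this explanation is inferred. The insert stays intact, and the observed plasmid size equals the designed size plus 1.3 kb.

The student should proceed as follows.

1. Lower the dose from the outset, which is the main precaution. Use about 10 µg/ml in transformation plates and all later media. Confirm that untransformed JM109 is suppressed, and raise the dose only as far as necessary.
2. Reserve some starting DNA and keep passages to a minimum. Consider a host verified to lack IS10.
3. Release the insert with enzymes that do not cut IS10, and size both fragments. Correct DNA gives 1.5 and 2.3 kb, affected DNA gives 1.5 and 3.6 kb, and a mixture gives all three bands. Watch for deletions too.
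4. Confirm any enlargement by PCR across the cat promoter and sequencing. Expect IS10 about 50 bp before the start codon, with a 9 bp duplication flanking it.
5. Test the dose, since the supporting evidence is limited. Passage parallel cultures at 10 and 40 µg/ml, diluting 1:1000 daily for six days. Compare daily minipreps with the starting DNA and a stable control plasmid.
6. If insertion occurs, return to an unaffected clone and grow it at the low dose.

All four variants need their own checks. Many constructs are unaffected, but a single substitution can make one susceptible, so a stable parent or empty vector cannot vouch for the mutants.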